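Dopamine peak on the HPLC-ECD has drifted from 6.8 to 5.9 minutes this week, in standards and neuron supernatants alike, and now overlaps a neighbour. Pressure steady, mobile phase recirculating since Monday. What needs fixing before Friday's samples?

Replace the mobile phase first, and stop recirculating it while you run samples. The standards have moved too, so the problem is in the system, and steady pressure argues against a flow change. Recycling returns everything you inject to the bottle, which can alter the pH, ionic strength and ion pairing that control dopamine retention.

Make a fresh batch today, setting the pH before adding the organic solvent. Run it to waste for at least two hours, or overnight at low flow for an ion-pair method, then inject standards. A return to about 6.8 minutes confirms the cause. Otherwise, work through these in order:

- The guard or column may be fouled by medium proteins and lipids. Replace the guard first. If that fails, disconnect the cell, flush out the salts with 5 to 10% methanol, wash with high organic as the column maker recommends, and return through low organic before re-equilibrating overnight.
- The column may be warmer, although that usually lowers the pressure too. Check the oven and hold it at your method's temperature.
- The stationary phase may be worn, particularly if peaks are broader or tailing. Fit a spare by Thursday so that it can equilibrate.

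If retention stabilizes but the overlap remains, lower the organic content by one or two percentage points. Alternatively, if you use octanesulfonate, raise it by 10 to 20%, which moves dopamine later relative to acidic neighbours such as DOPAC.

Before committing Friday's samples, get five standard injections with retention agreeing within about 1%. Then run blank medium and a supernatant with and without a dopamine spike to confirm peak identity and a resolution of at least 1.5. Recalibrate, and repeat a standard every eight to ten samples.

To protect both the column and the dopamine, bring supernatants to 0.1 M perchloric acid, spin cold and filter. They can then wait at -80°C if the system isn't ready. Rerun any of this week's samples with overlapping peaks.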